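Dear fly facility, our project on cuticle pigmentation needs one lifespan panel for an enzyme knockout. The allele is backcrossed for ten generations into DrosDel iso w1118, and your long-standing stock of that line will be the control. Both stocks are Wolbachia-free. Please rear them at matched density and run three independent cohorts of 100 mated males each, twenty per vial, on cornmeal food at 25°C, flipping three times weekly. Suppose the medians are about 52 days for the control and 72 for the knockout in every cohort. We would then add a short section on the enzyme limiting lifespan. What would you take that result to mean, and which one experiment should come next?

A twenty-day gap in three cohorts is not plausibly sampling noise, but it could mean either that our knockout lives long or that our control dies early. A median of 52 days is somewhat modest for males at 25°C, while 72 is within reach of healthy flies, so the numbers alone don't choose for us.

We have dealt with crowding and Wolbachia, and ten backcrosses should have removed most unlinked background differences. A variant close to the allele could remain, although it would need a large effect. The enzyme itself is a credible cause, since pigmentation chemistry overlaps with dopamine metabolism and immunity.

What we haven't matched is everything else each stock carries. A long-maintained line can harbour a persistent infection, such as Nora virus or Drosophila C virus, or harmful gut bacteria, while looking normal. These pass through contaminated food and egg surfaces and can shorten life. Being Wolbachia-free says nothing about them. Backcrossing might have shared an infection between the lines, but we don't know that it used this very copy of the control, or that their loads stayed alike afterwards. All three cohorts would inherit any such difference, so their agreement cannot exclude it.

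A rescue construct or second allele would address linkage, but would bring in another stock with its own microbes and could mislead us again. Bleaching embryos removes surface-transmitted agents while leaving genotype untouched. If the control then rises towards 72 days, the gap reflected infection or tolerance of it. If the gap holds, a genetic explanation becomes much stronger.

We would read this as a real stock difference, not yet evidence that the enzyme limits lifespan, and hold the section. An infected control is a serious but unproven risk. Next, we repeat the panel with both stocks re-derived from bleached embryos, giving them the same defined gut bacteria and confirming by RT-qPCR that they are free of Nora and C viruses.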